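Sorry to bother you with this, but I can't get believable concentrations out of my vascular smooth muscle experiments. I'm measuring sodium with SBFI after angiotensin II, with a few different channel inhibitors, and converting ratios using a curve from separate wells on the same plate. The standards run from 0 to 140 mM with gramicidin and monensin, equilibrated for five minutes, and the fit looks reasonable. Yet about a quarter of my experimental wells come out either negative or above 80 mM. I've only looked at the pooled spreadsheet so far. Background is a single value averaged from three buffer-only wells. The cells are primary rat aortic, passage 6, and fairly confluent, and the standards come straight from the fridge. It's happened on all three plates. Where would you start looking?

I'd start by putting the bad wells back on a plate map, alongside their raw 340 and 380 nm intensities. My best bet is background subtraction. Buffer-only wells miss cellular autofluorescence, which can be a large part of a weak SBFI signal, so differences in loading or cell number distort the ratio.

If the bad wells are the dim ones, subtract readings from unloaded cells at matching confluence, separately at each wavelength. Check under the microscope too, since angiotensin II can make confluent smooth muscle contract and lift. For weak loading, try 10 µM SBFI-AM with 0.02 to 0.04% Pluronic for 90 minutes at room temperature.

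Next comes the calibration. Five minutes in cold standards may not equilibrate sodium, and temperature affects the dye, so even a smooth curve can be wrong. Bring the standards to assay temperature, check their pH, and keep sodium plus potassium constant. With about 5 µM gramicidin and 10 µM monensin, add 1 mM ouabain, since the rat pump is relatively resistant, and read until the ratio plateaus, often 10 to 20 minutes. Include 0, 5, 10, 20 and 40 mM points and use a saturating fit. The curve flattens at the top, where small ratio errors become huge concentrations.

If the failures follow one inhibitor, test it on unloaded cells and with cell-free SBFI salt, because compounds such as amiloride derivatives interfere in the UV. The TRPM4 blocker 9-phenanthrol also overlaps SBFI's spectrum and may not wash out fully, so use knockdown if that's one of yours. If the failures follow the edges, suspect temperature or evaporation and use the inner wells.

For the next plate, I'd include unloaded cells, warm the standards and read every well before any additions. Resting values should be roughly 10 to 20 mM. Impossible baselines point to background or calibration, while values that go wrong later point to the compound or cell loss.

If scatter persists, finish each well with its own calibration point, or report the ratio change from its baseline. Don't just drop the impossible wells, as that could bias your inhibitor comparison.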